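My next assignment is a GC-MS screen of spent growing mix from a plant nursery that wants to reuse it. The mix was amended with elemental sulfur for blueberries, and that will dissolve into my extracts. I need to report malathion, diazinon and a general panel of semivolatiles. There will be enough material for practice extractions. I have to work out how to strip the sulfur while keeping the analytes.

Most analysts would reach for tetrabutylammonium (TBA) sulfite, having read that copper powder can affect pesticides. I shouldn't dismiss copper on that basis. With coarse, activated, rinsed granules in clean solvent, about 80–90% of malathion and diazinon remains after a refrigerated night. My wider panel might benefit too, because in solvent the bottom tenth of compounds falls under roughly 80% with copper but under roughly 50% with TBA sulfite.

I'll activate 10–40 mesh copper, 99.9% pure or better, in concentrated hydrochloric acid and give it three rinses each of ultrapure water, methanol and dichloromethane. It goes in by half teaspoons until new copper keeps its color. Then I'll refrigerate overnight and add more if it darkens further.

Solvent figures can't vouch for growing mix. I need triplicate extracts spiked at working levels before treatment, a treated unspiked aliquot to subtract, a treated blank, and calibration that accounts for matrix enhancement. If recovery is sufficient and the sulfur peak at m/z 64 and 256 is gone, I'll use granules. If not, I'll compare TBA sulfite on fresh extract and take the better one.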